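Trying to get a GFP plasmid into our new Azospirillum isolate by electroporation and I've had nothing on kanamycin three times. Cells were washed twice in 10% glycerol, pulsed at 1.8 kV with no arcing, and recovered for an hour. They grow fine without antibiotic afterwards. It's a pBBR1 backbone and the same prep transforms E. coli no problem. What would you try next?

I'd switch to conjugation, which is usually more dependable in Azospirillum and less vulnerable to restriction. Check that your plasmid retains mob, then put it into E. coli S17-1. Mix washed donor and recipient 1:1, spot onto nonselective agar overnight at 30°C, and select on minimal malate with kanamycin. A DAP-requiring donor such as WM3064 makes counterselection cleaner.

If you stay with electroporation, these are the likely problems, in order:

1. Recovery is too short or selection too harsh. Allow four hours at 30°C, plate a portion, and leave the rest overnight. Use the lowest kanamycin concentration that stops untransformed cells, often 25 to 50 µg/mL, and wait five days.
2. The isolate restricts E. coli DNA. Try 0.5 to 1 µg of desalted plasmid from a dam/dcm-negative strain.
3. Uptake is poor. Harvest around OD 0.4 to 0.5, before flocculation, wash four times ice-cold and concentrate about 100-fold. Your 1.8 kV suits a 1 mm cuvette, but use 2.5 kV for 2 mm.

Running Sp7 alongside, if available, helps separate a method problem from an isolate problem. Should mating also fail, try an RK2-based vector with tetracycline resistance. Confirm colonies by PCR, since GFP can be dim, and if you get one transformant, use plasmid extracted from it next time, as it will carry the host's methylation.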